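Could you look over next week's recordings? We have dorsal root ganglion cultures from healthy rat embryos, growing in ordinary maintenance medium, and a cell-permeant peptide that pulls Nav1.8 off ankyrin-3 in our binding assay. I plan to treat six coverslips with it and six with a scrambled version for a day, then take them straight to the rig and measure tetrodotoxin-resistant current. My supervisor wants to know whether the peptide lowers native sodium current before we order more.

Your neurons come from healthy animals and reach the rig unstimulated, so even an active peptide will probably look inert. Ankyrin-3 seems to matter mainly after sensitization, probably by protecting newly delivered channels from endocytosis.

Keep the 24-hour pretreatment, at a dose that stimulated cells tolerate. Then give each coverslip 250 µM 8-Br-cAMP for 30 minutes at 37°C immediately before recording. Stagger the coverslips and keep recording windows short and equal, because sensitization may fade. Stimulate four coverslips per peptide and leave two resting.

The evidence for this is limited, so first confirm that stimulation raises conductance in your scrambled controls. Total sodium conductance gives the clearest check, as it should roughly double.

Next, record neurons under 30 µm in 500 nM tetrodotoxin, alternating treatments. Divide peak current density by (test voltage − reversal potential), and compare the two stimulated groups across several cultures. Look for a drop of very roughly a third, with none at rest. Do not cancel the order over a negative result unless the controls were demonstrably sensitized.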